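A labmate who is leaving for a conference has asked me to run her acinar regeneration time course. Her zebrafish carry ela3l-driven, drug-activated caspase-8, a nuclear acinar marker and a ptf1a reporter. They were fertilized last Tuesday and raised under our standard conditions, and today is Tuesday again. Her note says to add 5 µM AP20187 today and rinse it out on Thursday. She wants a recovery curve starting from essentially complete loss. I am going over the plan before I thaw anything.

Is there any reason to hold off? There would be if the pancreas were still in its burst of developmental growth. At 5 days post fertilization the reporter already looks convincing, but immature cells probably turn on the transgene too late to be killed, leaving a remnant that soon expands. That burst subsides at about day 7. These fish are seven days old, so her schedule is fine and I will follow it.

1. Today I will divide the carriers between 5 µM AP20187 and vehicle, keeping density and feeding the same. On Thursday I will wash both groups.

2. I will collect fish at washout and 2, 4, 6 and 8 days afterward. Each batch gets EdU for the 48 hours before collection.

3. For each time point, I will calculate the remaining fraction as treated acinar volume divided by the volume in controls of the same age.

4. I will judge the kill from the day 2 and day 4 samples, since dying tissue will still be clearing on Thursday. I will count nuclei so that fluorescent clumps do not pass for living cells, and back that up with qPCR for ela3l and trypsin.

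5. I will score cells carrying both the acinar marker and EdU through day 4. There should be hardly any. Only if they turn out to be common would I suggest a later start for her next clutch.

6. I will image the pancreatic head in the ptf1a channel. A handful of cells lacking ela3l normally persists there and would not mean the treatment failed.

I expect little recovery for about four days and faster growth after that. In the handover I will call those ptf1a cells the likely source, since permanent lineage tracing has not confirmed it. The drug goes in this morning.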